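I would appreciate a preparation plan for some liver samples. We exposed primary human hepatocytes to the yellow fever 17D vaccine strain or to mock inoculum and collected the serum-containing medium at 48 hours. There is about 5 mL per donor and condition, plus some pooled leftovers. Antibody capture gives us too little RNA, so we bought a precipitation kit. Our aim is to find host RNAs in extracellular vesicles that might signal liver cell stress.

Before precipitating anything, heat the clarified medium to 56°C with RNase A already in it. Otherwise the kit will collect virions too, adding viral genomes and possibly virion-associated host RNA to the infected group alone. Deleting viral reads will neither identify that host RNA nor recover depth. Heat opens virions more readily than vesicles, and the enzyme destroys what is exposed. You need both, since RNase cannot enter intact virions and heat alone leaves traces of their RNA.

Process infected and mock media identically:

1. Clarify at 5,000 × g for one hour at 4°C.
2. Bring the supernatant to 1 U/mL RNase A. Omit detergent, which would open vesicles.
3. Keep it at 56°C for one hour.
4. Pellet denatured serum protein at 3,000 × g for 15 minutes at 4°C.
5. Transfer the supernatant and precipitate with ExoQuick-TC as directed.
6. Drain thoroughly and lyse straight into a strong denaturant, so leftover RNase cannot attack the cargo.

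Rehearse on your leftovers. The evidence is limited to West Nile virus, and your virus and titre may behave differently. Prepare untreated, heat-only and heat-plus-RNase pellets, and test each by plaque assay and viral RT-PCR. Proceed if the untreated pellet is positive in both and the fully treated pellet is negative in both. Retain your usual containment until inactivation is confirmed.

Also look for intact particles of roughly 100 nm by electron microscopy, blot for CD9, CD63 and Hsp70, and stain with an RNA-selective dye. Selective cargo loss remains possible, so compare several host RNAs by RT-qPCR in treated and untreated mocks, allowing that some decline may reflect RNA outside vesicles. Report your candidates as coming from a mixed vesicle preparation.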